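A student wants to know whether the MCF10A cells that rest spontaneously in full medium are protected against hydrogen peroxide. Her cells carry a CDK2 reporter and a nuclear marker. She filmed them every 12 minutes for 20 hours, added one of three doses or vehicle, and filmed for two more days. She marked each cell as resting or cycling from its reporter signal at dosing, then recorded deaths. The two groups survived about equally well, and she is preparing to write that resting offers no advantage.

**Question 1. Does her conclusion follow?**

No. She has tested only whether the starting state predicts survival. Stress sends anywhere from a sixth to nine tenths of cycling cells into quiescence, and these converters tend to outlive cells that keep cycling. If a fraction f converts, survival is:

S(initially cycling) = f × S(converting) + (1 − f) × S(persistent).

Should converters fare as well as resting cells, only (1 − f) of the real gap shows. With three quarters converting, 40 points would look like 10.

**Question 2. How should she reanalyze the movies?**

She should measure the cytoplasmic-to-nuclear ratio through the final frame, descendants included. Each cell present at dosing founds one lineage, which is already quiescent (low at dosing), converting (active, then low) or persistent (active until death or the movie's end).

Conversion means that daughters stay at or below 0.5 from three hours after anaphase, or that the ratio falls below 0.6 without mitosis. She should calibrate these starting values on untreated cells and settle beforehand how to count sisters that disagree.

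Death is nuclear condensation without division, and a lineage ends with its last member. For each dose, she should present three Kaplan–Meier curves, the class shares and her original comparison.

**Question 3. What must she check before claiming protection?**

Cells that die early have no chance to convert, which makes the persistent class look worse. She should ignore reporter drops just before death, then classify living cells at a fixed time after most conversions and compare only later survival. Because division gives a lineage extra chances, she should also repeat the analysis with weights halved at each mitosis.

Finally, she should expose wild-type and p21-knockout cells, which lack spontaneous quiescence, to peroxide and vehicle. Extra knockout death beyond the baseline difference would support causation, though p21's other functions prevent proof. Two days of imaging cannot establish regrowth.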